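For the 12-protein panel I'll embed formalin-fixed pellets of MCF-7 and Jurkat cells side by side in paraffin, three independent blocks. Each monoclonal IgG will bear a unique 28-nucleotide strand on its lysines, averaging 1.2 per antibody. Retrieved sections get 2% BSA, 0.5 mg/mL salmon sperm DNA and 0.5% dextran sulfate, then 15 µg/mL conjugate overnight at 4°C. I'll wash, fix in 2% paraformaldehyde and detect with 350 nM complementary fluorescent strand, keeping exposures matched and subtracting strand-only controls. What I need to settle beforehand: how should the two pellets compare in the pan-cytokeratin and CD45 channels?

I start from the lineages. MCF-7 is an epithelial carcinoma line rich in keratins 8, 18 and 19 and lacking CD45, while Jurkat is a T-cell line with CD45 and essentially no keratin.

Could the DNA spoil binding? A strand on a lysine near the binding site might, but an IgG has dozens of available lysines, and at 1.2 strands per antibody most binding sites should be untouched. Roughly a third of the molecules may carry no strand, which costs some brightness. To erase the contrast for such abundant targets I would have to lose most of the binding, which is unlikely with this light labelling and 15 µg/mL overnight.

I also wonder about the strand sticking elsewhere, especially in nuclei. My strand-only subtraction wouldn't remove that, because those controls contain no conjugate. However, salmon sperm DNA and dextran sulfate compete for exactly those sites, and the background would have to rival a strong specific stain to mislead me. At worst I expect a faint nuclear haze in both lines, which the negative pellet beside each positive one would reveal.

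So I expect a clear reciprocal pattern in all three blocks. Pan-cytokeratin should be strong and cytoplasmic in MCF-7 and near background in Jurkat. CD45 should outline the Jurkat membranes, with some cell-to-cell variation, and be near background in MCF-7. I would compare the pellets within each channel, since brightness between channels also depends on the antibody and dye.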